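# Blocking free thiols while labelling a zinc site

When labelling purified protein with a cysteine-reactive probe, you would usually add N-ethylmaleimide (NEM) afterwards so that it cannot compete for the target. Rabeprazole azide, a zinc-activated probe that forms disulfides, labels the zinc protein DENR even with NEM present. Without NEM, the fluorescent gel shows a weak, diffuse DENR band and label on its partner, MCTS1. With NEM, the DENR band is stronger and sharper, and the partner's signal fades. This improvement is known from unquantified gel images.

Zinc-bound cysteines largely resist NEM yet still capture the probe. Labelling depends on the zinc site: the chelator TPEN reduces it, and EDTA plus SDS abolishes it, although SDS also unfolds the protein. Protection has limits, because NEM releases zinc over time, and 2.5–5 mM destroys some sites within 15 minutes.

The likely reason NEM helps is that uncapped thiols strip or relocate the label by thiol–disulfide exchange. Free thiols also react with the click dye DBCO–Cy5, and capping addresses either problem.

The benefit holds for purified DENR–MCTS1 labelled with rabeprazole azide and then clicked to dye. It isn't established for other proteins, other probes or co-treatment of live cells. In cells, keep the usual order, since labelling for 15 or 90 minutes and then blocking with 100 mM NEM works.

## Procedure

1. **Add NEM together with the probe.** Use at least 1 mM NEM with 2 µM probe at room temperature. Even 100 mM NEM does not block labelling. After labelling, click with 1 µM DBCO–Cy5 for 2 hours.

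2. **For probe already clicked to dye, start with pretreatment instead.** Incubate with 20 mM NEM for 10 minutes at room temperature, then leave it in and add probe to 1 µM. This works, although it isn't known to beat simultaneous addition. Look for a strong, sharp target band that is nearly absent in a zinc-deficient mutant such as DENR C34A.

3. **Start with minutes of labelling.** Try 10 minutes for the azide or 2.5 minutes for pre-clicked probe. Both work, but a need to keep labelling this short isn't established. A clear target band with little partner signal tells you the time is adequate.

## Choosing the order

Whether early NEM beats a prompt quench after labelling isn't established. On one non-reducing gel, compare NEM added before, with and straight after the probe, alongside a sample without NEM. Give each a dye-only control, because signal in those lanes reveals dye background, which can coexist with probe transfer. If early NEM gives a stronger, cleaner target band than late NEM, add it early. Otherwise, label first and quench straight afterwards.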